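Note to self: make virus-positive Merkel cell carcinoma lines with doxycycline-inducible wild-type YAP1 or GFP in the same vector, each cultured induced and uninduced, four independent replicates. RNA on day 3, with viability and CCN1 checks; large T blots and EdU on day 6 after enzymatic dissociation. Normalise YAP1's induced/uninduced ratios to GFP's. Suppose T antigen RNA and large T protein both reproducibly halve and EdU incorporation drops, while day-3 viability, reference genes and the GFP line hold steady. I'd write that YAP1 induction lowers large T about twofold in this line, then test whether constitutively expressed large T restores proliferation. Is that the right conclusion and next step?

Your induced YAP1 cells differ from their uninduced partners in having doxycycline, an active transactivator and an extra protein to make. The GFP line gets all three, so if it holds steady, they are poor explanations for the drop. Comparing each line with itself also takes care of baseline differences from transduction and selection.

What GFP cannot mimic is the change in cell state that YAP1 may bring. Virus-positive Merkel cells usually grow as floating clusters, and YAP1 could make them stickier or adherent, so the cultures might respond differently to dissociation. That would matter for a surface protein exposed to the enzyme. Large T is nuclear, though, and EdU is built into DNA, so neither is accessible in an intact cell. Nor could a day-6 harvesting artefact explain why the transcript had already halved on day 3.

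The induced cells might also be sicker. Viability on day 3 does not exclude later death, but it does show that the RNA fell while the cells were still viable, and steady reference genes argue against a shifting denominator. Agreement between RNA and protein, measured by different methods on different days across four replicates, is hard to put down to loading or handling.

Then there is the slower proliferation itself. YAP1 could lower T antigen and thereby slow the cycle, or it could alter the cycle or neuroendocrine identity first, with T antigen following. Your sentence holds either way, because it says only that induction lowers large T in this line. It claims neither direct repression nor that the loss causes the growth defect.

That last question is what the rescue addresses. If maintaining large T restores EdU incorporation, its loss contributes to the defect. If it does not, large T alone is insufficient, which would be plausible given that small T comes from the same early region and YAP1 has many targets. Either result would move you forward.

On those results, I would write the conclusion as you have worded it and go on to the constitutive large T rescue.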